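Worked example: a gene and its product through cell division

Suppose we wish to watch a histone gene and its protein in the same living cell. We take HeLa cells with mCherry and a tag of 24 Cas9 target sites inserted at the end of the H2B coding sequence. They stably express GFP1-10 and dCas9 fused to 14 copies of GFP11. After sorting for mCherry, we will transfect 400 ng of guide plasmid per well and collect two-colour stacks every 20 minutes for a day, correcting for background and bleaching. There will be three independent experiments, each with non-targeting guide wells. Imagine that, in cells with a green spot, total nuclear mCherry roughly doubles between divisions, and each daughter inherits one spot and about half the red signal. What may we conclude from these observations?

The guide directs dCas9 to the inserted sites, where its GFP11 repeats combine with GFP1-10. Up to 336 fluorophores (24 × 14) can gather there, so the green spot marks the gene's DNA. The red signal reports its product, H2B-mCherry, a long-lived protein incorporated into chromatin. Total corrected red intensity therefore follows the amount of tagged histone.

We might wonder whether bound dCas9 hinders expression of the gene. Substantial repression would leave cells unable to replace the histone they pass on, so the red signal would fall well short of doubling. Here it doubles, as balanced growth requires, and the non-targeting wells provide a direct comparison without dCas9 bound at the tag.

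We may conclude that the tagged gene remains active while being imaged, and that cells roughly double their stock of its protein in each cycle. One spot in each daughter means that the tagged locus was replicated and a copy passed to each. The mother can show a single spot after replication because sister copies are often too close to resolve. Each daughter receives about half the red signal because the histone travels with two equal sets of chromosomes.

We have thus followed both kinds of inheritance in one living cell: the gene is copied and segregated, while its protein accumulates and is shared about equally.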